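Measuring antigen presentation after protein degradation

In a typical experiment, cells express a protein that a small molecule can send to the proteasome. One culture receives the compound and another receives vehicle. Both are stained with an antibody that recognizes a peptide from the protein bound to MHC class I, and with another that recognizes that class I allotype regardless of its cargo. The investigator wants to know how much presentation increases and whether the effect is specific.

Surface class I levels can be limited by the supply of suitable peptides. Acute degradation of one abundant, stable protein with a high-affinity epitope can therefore raise the total of the presenting allotype. That total makes a poor negative control, and using it as a denominator removes part of the real effect.

Test specificity by staining an allotype that cannot bind the epitope and by treating antigen-free cells alongside. An increase restricted to the presenting allotype in expressing cells supports greater peptide supply. An increase in antigen-free cells indicates a drug effect independent of the antigen. If both allotypes increase only in expressing cells, consider other epitopes or consequences of losing the protein.

Sample from about 30 minutes to a day, since the response can be early and brief. Subtract stained antigen-free background from the epitope signal, calculate the degrader-dependent percentage as 100 × (1 − untreated/treated), and report totals separately.

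Peptide limitation is inferred from limited evidence. Totals may remain flat with scarce antigen, weak binding or already saturating peptide, so measure them in each system.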